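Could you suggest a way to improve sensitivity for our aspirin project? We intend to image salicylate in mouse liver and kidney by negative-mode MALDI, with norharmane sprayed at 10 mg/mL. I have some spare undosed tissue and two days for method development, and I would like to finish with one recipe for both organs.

Add 5 mM peracetic acid to your matrix. In both organs, it multiplies signal from spotted salicylate by roughly 1.5 to 3. Avoid a broad screen, which can miss this: 1 mM hardly helps, and nothing of the gain survives at 10 mM.

Spot your spare sections equally with salicylate, spray three times each with and without additive, and compare raw m/z 137.02 intensity. If there is no clear improvement, check the stock and try 2, 3.5 and 7 mM against plain matrix. Otherwise, make 5 mM your standard.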